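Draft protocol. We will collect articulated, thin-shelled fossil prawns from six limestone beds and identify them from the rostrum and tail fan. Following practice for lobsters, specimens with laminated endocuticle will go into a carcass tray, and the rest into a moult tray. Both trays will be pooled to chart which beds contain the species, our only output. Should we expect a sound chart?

Comments. Reworking from older beds is the obvious concern, but such delicate bodies would not survive it articulated.

More interesting is the sorting rule, which comes from a differently built animal. Imported rules tend to return the answer typical of their source, much as expectations from continuous-wave oximeters can overstate how fast a time-domain instrument will show forearm oxygen falling. Thin prawn moults can stay laminated, so the carcass tray may well contain cast skins.

For that to mislead, however, some conclusion must depend on the tray. Here the trays are pooled, and either kind of fossil records the species. Moving every specimen to the other tray would leave the chart unchanged, so expect it to be as sound as your collecting and identification.

1. Record each specimen's bed.
2. Identify and sort as drafted.
3. Pool the trays, and mark the species present wherever it is found.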